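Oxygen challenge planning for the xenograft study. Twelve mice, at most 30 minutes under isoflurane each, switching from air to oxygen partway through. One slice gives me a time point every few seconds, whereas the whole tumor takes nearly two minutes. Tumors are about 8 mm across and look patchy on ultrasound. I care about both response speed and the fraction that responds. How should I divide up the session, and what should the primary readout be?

I'd use both scans in each mouse, with whole tumor volumes on air and oxygen and a fast single slice across the switch. Make responding fraction the primary readout, since one slice can misrepresent a patchy tumor, and keep speed secondary.

Counting from induction, I'd divide the time like this:

- Use minutes 0 to 10 for positioning and settling on medical air. Induce on air too, so you don't preoxygenate.
- From 10 to 16, take three baseline volumes.
- From 16 to 24, image one central slice, switching to oxygen at 17.
- From 24 to 28, take two volumes on oxygen, leaving two minutes spare.

Assuming you're measuring photoacoustic sO2, call a voxel responsive when its mean rise exceeds twice the baseline standard deviation. Register and lightly smooth the volumes first, and pool the noise estimate across voxels at similar depths, because three repeats give a shaky value. Exclude voxels with too little hemoglobin signal and report that fraction separately, so poorly lit tissue isn't counted as unresponsive. Report the mean sO2 change too, as it doesn't depend on your response threshold.

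For speed, use the time to half the plateau rise, averaged over the responding part of the slice. Measure the gas delay at the nose cone beforehand and subtract it. Each mouse contributes one value per readout.

Keep gas flow constant, isoflurane around 1.5 percent and body temperature at 36 to 37 °C, and log breathing. Include some muscle in view, because if neither it nor the tumor responds, you should check gas delivery.

Check in the first two mice that the response levels off within seven minutes. If it doesn't, drop one baseline volume and switch earlier. If it takes many minutes, run volumes throughout instead, as the fast slice adds little. I'd only make speed primary if your hypothesis is specifically about how quickly oxygen is delivered.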